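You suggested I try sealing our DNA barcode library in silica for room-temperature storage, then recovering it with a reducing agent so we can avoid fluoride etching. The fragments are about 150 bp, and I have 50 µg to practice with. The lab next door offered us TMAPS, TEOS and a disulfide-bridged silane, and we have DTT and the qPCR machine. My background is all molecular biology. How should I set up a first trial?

Start with a small test of recovery, using the disulfide silane in place of TEOS. Even a little TEOS can leave a shell that reduction won't open, probably because it builds an uncleavable network before the bulkier silane joins in. That may not hold for every recipe or for short DNA, so test a blend too. Treat these amounts as starting points.

Set up duplicate plastic tubes for disulfide silane alone, 60 mol% disulfide in TEOS, and TEOS alone, each containing 2 µg of desalted DNA in 500 µL of 10 mM Tris, pH 8. In a fume hood, add 1 µL of TMAPS (usually 50% in methanol) and mix for 20 minutes so silica can nucleate on the DNA. Add 4 µL of the silane or blend and shake at room temperature for four days. Spin at 20,000 g for ten minutes and wash twice, saving the supernatants. If nothing pellets, bind the DNA to TMAPS-treated silica beads first.

Treat with DNase to remove unsealed DNA, then wash and inactivate it. Split each sample and shake overnight at 37 °C, pH 8.5, with or without fresh 100 mM DTT. Add NaCl to 1 M, since TMAPS can keep released DNA bound, then spin and ethanol precipitate the supernatant with glycogen. Run qPCR against the input, including a spiked sample to reveal inhibition.

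You want substantial recovery only with DTT. If it's low, extend the release. If the slower-growing disulfide coat lets DNase in, use more silane and coat for longer. Then test dried samples for a week at 60 °C and sequence for barcode bias. Should release stay poor, drying with trehalose and storing with desiccant is a simpler fluoride-free option.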